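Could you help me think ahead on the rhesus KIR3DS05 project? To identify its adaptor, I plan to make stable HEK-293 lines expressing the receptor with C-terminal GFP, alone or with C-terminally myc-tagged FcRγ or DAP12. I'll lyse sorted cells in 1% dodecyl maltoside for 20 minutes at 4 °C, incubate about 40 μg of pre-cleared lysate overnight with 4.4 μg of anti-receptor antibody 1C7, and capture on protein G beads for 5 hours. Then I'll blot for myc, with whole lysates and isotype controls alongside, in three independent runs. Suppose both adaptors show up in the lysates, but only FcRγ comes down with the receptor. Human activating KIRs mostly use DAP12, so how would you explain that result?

Adaptor choice depends largely on charged residues within the membrane. Human activating KIRs generally use a transmembrane lysine to pair with DAP12. Macaque activating KIRs instead have an arginine, resembling human KIR2DL4, which pairs with FcRγ.

Could tags or HEK-293 expression have produced the preference? They would have to both create FcRγ binding and abolish DAP12 binding. That is unlikely, because the tags are cytoplasmic, both adaptors carry the same one, and these transmembrane complexes normally assemble well in nonimmune cells. Overexpression tends to encourage extra pairing, so it explains selectivity poorly.

Detergent could also strip off DAP12, but dodecyl maltoside is mild and generally preserves such complexes. Losing a weak interaction is possible, although losing the principal partner while retaining an incidental one is improbable. Comparable receptor recovery, checked with a GFP blot, would exclude a simple difference in bait.

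With clean isotype controls, I would conclude that KIR3DS05 preferentially associates with FcRγ, most likely because of its KIR2DL4-like transmembrane region. This would be a real species difference. Mutating the arginine would test the mechanism, and precipitation from rhesus NK cells would extend the finding to native cells.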